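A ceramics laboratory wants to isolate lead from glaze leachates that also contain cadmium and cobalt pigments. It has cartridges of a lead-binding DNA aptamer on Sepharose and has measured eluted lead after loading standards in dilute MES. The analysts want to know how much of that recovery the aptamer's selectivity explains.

Recovered lead is the sum of recognised lead and lead held by backbone and support. In dilute buffer, the second term is large, and those sites also capture cadmium and cobalt. Recovery therefore indicates recognition only once that term is suppressed. Load in cold 5 mM MgCl₂ at pH 6.0, wash with 5 mL of it, and elute with EDTA. Estimate the background on a parallel poly-T cartridge, expecting roughly one tenth of the lead there against four fifths on the aptamer. Leachates may behave differently, so measure all three metals in every fraction.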